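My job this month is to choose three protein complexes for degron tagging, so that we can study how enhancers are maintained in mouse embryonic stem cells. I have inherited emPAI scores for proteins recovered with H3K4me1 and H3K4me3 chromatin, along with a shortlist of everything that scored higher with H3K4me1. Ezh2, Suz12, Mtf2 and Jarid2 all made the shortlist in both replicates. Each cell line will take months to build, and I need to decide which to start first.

Those four candidates all belong to PRC2. This complex spreads outward from bivalent promoters over chromatin where both marks are scarce, and the pulldowns report that entire span. A slight H3K4me1 lead is therefore expected without any enhancer preference. Four subunits agreeing adds no assurance, since they share the same fragments. Before choosing targets, I will calculate the score ratios, flag all PRC1 and PRC2 members by identity, and set them aside along with other near ties. I would reconsider PRC2 only if ChIP-seq in our cells supported enhancer binding.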